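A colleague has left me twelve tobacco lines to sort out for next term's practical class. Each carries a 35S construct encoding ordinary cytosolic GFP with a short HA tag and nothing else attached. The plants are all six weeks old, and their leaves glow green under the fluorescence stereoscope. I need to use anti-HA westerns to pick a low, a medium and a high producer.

Will leaves do? I would hesitate with a transcription factor, which leaf proteasomes can remove despite abundant RNA. Then I would harvest wherever its native gene was busiest and probe any blanks by giving live cells MG132. But this is free GFP, a stable reporter, and I can see it accumulating in the leaves already. I will punch the same leaf position on each plant, include untransformed tobacco, load equal protein and compare unsaturated HA bands. The weakest, middle and strongest lines go to the class.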